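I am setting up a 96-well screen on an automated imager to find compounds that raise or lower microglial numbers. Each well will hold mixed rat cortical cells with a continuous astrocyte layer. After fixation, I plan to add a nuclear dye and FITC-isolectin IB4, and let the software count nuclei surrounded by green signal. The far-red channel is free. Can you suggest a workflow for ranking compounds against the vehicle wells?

Put Iba1 in the far-red channel and have the software define microglia from that signal. In fixed cultures like yours, IB4 is bright only on round microglia, while Iba1 also shows ramified cells. A green-only screen risks ranking compounds that change shape as though they changed cell number.

Use anti-Iba1 at 1:800 overnight at 4°C on permeabilized, blocked cells, followed by an hour with a Cy5 secondary. Stain vehicle and compound wells together, and hold acquisition settings constant. Count the nuclei of Iba1-positive cells without a roundness filter, then divide each well's mean per field by the vehicle mean. Record round, IB4-bright objects separately, using unchanging size and intensity limits.

Ramified cells are known to look faint by eye, so check what your imager detects in a pilot. Run the lectin analysis alone, then overlay Iba1 and count the omissions in vehicle and compound wells. IB4 totals are acceptable only where the same cells are marked in both. Since each new compound could alter shape differently, rank the screen on Iba1.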